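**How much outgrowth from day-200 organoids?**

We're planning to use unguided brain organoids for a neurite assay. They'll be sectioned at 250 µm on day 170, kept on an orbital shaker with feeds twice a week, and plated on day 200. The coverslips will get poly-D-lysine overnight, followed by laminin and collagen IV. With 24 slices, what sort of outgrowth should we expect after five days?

**Best answer**

Look at the stretch between preparing your material and using it. Cells adjust to the conditions they're kept in, and the adjustment can outlast those conditions. Yeast offers an example: a promoter that works strongly in ethanol-grown cultures does little when the cells reach ethanol by first running out of glucose.

Your slices will arrive at the glass after a month of floating, and slices held for days or weeks can fail to attach. The cut surface may heal into something less adhesive, though that is untested. The evidence is qualitative, so I can't give you a fraction, but you risk loose slices and little outgrowth. You might then decide that day 200 is too old, when fresh slices can sprout at about day 240.

Move the sectioning to day 200. Cut in ice-cold buffered saline, let the slices recover in the incubator for only 1–3 hours, and position them with a wide-bore tip. Intact organoids will have necrotic cores, so favour smaller ones and choose slices with healthy rims. The dead part tends to fall out, leaving a ring that attaches. Refresh the medium gently after two days, and expect processes within about four.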